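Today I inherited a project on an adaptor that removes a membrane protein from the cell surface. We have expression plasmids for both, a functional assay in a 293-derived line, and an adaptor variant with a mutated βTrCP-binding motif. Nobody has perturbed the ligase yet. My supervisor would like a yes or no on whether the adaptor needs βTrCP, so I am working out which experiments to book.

The usual move is to overexpress βTrCP without its F-box and drop the candidate if the target stays down. But that cannot give me a trustworthy no. The construct can miss a truly dependent target at every dose while rescuing a control perfectly well. The evidence for this is narrow and the cause unsettled, so I need genetics to know what holds in my system.

First, I'll define activity as the readout without adaptor divided by the readout with it, so one means inactive. Every treatment and line needs its own pair, because treatments can shift the baseline.

Second, I'll try MLN4924 and dominant-negative Cullin1. Rescue by both would point to an SCF ligase.

Third comes the experiment that matters most, a CRISPR knockout of βTrCP1 and βTrCP2 together. They overlap, and knockdown could leave enough to work. These cells may carry three or more copies, and antibodies may mislead, so I'll sequence every allele and subclone mixed PCR products. Losing βTrCP2 may slow growth. If early cuts yield no clones, I'll target the WD40 repeats, accepting possible residual activity.

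Fourth, I'll stably restore each paralog alone. That controls for clonal and off-target effects and reveals any preference, like that of HIV-1 Vpu for βTrCP2. A yes means activity approaches one in the knockout and rebounds with an add-back, perhaps above the parental value.

Fifth, I'll compare wild type and the motif variant in all four lines. They should converge in the knockout and separate on restoration. Activity they both keep suggests a ligase-independent route, whereas a lingering gap could mean the mutation disturbs another partner.

Last, I'll include dependent and insensitive controls, titrate the target, and measure function alongside total protein, since rescued protein may not work.

I'll look elsewhere if downregulation survives a verified knockout that rescues the dependent control. Even a yes won't establish direct ubiquitination.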